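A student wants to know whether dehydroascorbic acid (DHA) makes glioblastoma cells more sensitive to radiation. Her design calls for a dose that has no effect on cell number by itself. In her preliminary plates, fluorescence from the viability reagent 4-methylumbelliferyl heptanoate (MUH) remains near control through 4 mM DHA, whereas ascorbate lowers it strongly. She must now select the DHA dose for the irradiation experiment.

A hasty choice of 4 mM could lead her to mistake DHA's own effect for radiosensitization.

**1. Why can she not choose from the existing curve?**

MUH reflects total esterase activity, which need not follow cell number. After DHA, fluorescence can look normal with up to about half the cell protein missing. Detecting ascorbate toxicity does not validate the DHA readings.

**2. What should she measure first?**

She should repeat the doses on separate 24-hour and 48-hour plates. Immediately after reading MUH, she should wash the same wells, fix them with cold 10% trichloroacetic acid, and measure protein with sulforhodamine B (SRB). Each assay is expressed as 100 × (treated − blank) / (untreated − blank). She also needs counts from parallel wells, particularly since evidence for this mismatch covers few cell lines.

**3. Which dose should she take forward?**

She should pick one at which SRB and counts remain near control, and keep a DHA-only group. Wherever both fall, DHA is active regardless of MUH, although demonstrating death requires a dead-cell stain.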